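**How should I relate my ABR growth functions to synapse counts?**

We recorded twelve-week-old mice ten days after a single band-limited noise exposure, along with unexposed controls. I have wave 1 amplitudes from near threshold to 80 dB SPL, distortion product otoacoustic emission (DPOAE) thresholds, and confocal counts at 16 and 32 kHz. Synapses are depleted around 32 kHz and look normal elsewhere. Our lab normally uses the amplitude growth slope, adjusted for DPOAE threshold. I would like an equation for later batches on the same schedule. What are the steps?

Ten days after exposure, with depletion only around 32 kHz, you have an acute focal lesion, and your lab's usual analysis suits it. Slopes lose out to a single amplitude at 60 dB SPL when mice have broad loss from old age or from aging after noise. Your animals have neither history, and dropping to a lower level does not improve prediction for damage like theirs.

1. Measure wave 1 the same way in every trace, preferably without knowing which animals were exposed.
2. For each ear and frequency, fit a line to amplitude against level across the whole recorded series, and save its slope.
3. Pair that slope with the DPOAE threshold and synapses per inner hair cell at the same frequency. Do not average the damaged and spared regions together.
4. Fit synapses = b0 + b1 × slope + b2 × DPOAE threshold, using your exposed mice and controls. Including acute cases matters, because an equation trained without them will predict too many synapses within the lesion.
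5. Estimate root-mean-square error with repeated ten-fold cross-validation. Keep both ears and all frequencies from a mouse in one fold.
6. On those same folds, evaluate an intercept-only model and a DPOAE-only model. Your equation has to improve on both to be useful.
7. Examine residuals by threshold, frequency, and exposure group, watching especially for overestimates at 32 kHz in exposed ears.
8. If the checks pass, refit on all the mice and apply the equation to batches with the same exposure and recovery time.

Expect coarse estimates, with errors of around four synapses per cell. The slope's edge over plain 80 dB amplitude is modest and rests on limited evidence, which you can check by adding that model at step 6. Keep doing histology wherever your conclusion depends on an individual ear's count.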